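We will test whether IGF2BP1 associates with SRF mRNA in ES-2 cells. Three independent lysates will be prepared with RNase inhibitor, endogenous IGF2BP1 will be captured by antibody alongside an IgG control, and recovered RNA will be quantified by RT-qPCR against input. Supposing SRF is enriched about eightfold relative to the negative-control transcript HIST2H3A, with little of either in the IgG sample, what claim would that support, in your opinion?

For background sticking to explain the result, SRF mRNA would have to bind the beads or immunoglobulin about eight times better than the control transcript does. That should also appear in the IgG sample, where little is recovered. Normalising to input accounts for differences in abundance, so neither explanation fits.

IgG does not test whether the specific antibody captures another RNA-binding protein, most plausibly IGF2BP2 or IGF2BP3. However, that protein would have to supply most of the recovered SRF, which is unlikely with an antibody validated against those paralogues. A pull-down from IGF2BP1-depleted cells would settle it if such validation is lacking.

Without crosslinking, complexes can also exchange partners after lysis, and an RNA can be recovered through a bridging protein. This limits how much can be said about direct contact in living cells, but does not undermine association in the lysate.

Consistent eightfold enrichment across the three preparations would support the claim that SRF mRNA selectively associates with endogenous IGF2BP1-containing complexes in ES-2 lysates, which is what the experiment set out to test. Direct binding would require a crosslinking method such as CLIP, and any effect on SRF stability or expression would require a functional experiment.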